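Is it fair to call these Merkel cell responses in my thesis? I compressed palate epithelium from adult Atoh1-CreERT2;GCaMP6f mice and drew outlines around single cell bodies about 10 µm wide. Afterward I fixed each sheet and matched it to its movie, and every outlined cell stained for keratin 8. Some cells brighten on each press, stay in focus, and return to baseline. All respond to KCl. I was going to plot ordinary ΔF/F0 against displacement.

A calcium trace can be assigned to a Merkel cell only when the cell producing it has been identified. That becomes a problem when Atoh1-CreERT2 fluorescence is the sole identification in adult oral epithelium, because much of the label can be in other cells that also respond to compression.

You matched every analyzed cell to keratin 8 staining, so you have identified them directly. Whatever else the driver labeled lies outside your outlines. Yes, call them Merkel cell responses, and go ahead with your analysis using the mice and movies you have.

Register the frames, subtract background, and take each cell's mean fluorescence just before a press as F0. Calculate (F − F0)/F0 and plot its peak against displacement. Show the individual cells, and indicate which mouse each came from.

Also report how many of the KCl-responsive cells responded to the probe. It is normal for only a minority to do so, and the silent ones belong in that denominator. Mention the matching of movies to stained sheets in your methods.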